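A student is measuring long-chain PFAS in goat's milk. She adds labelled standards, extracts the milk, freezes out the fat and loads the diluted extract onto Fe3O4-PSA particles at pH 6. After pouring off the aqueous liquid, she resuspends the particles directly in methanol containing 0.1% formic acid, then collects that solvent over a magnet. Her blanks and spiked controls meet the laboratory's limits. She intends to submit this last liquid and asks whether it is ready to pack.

The last liquid collected is the wrong choice when an organic wash has preceded it, because solvents such as acetone release long-chain PFAS from these particles without base. A later eluate then probably contains little.

Here, the particles went straight from the aqueous sample into the collected solvent. No wash could have removed the analytes, and acidified methanol is itself an effective eluent. The student should submit that liquid as planned, in polypropylene without a PTFE liner, for ordinary quantification against the labelled standards.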